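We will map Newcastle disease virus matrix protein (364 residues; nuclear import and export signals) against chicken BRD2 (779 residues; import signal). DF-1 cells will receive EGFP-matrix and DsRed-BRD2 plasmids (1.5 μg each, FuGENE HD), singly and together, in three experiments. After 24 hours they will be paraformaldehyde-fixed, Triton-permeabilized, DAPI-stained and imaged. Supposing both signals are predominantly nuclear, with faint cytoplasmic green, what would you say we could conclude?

Both proteins carry import signals, so each is expected to reach the nucleus independently. Matrix also has export signals, and a mainly nuclear pool with faint cytoplasmic fluorescence fits shuttling in which import predominates.

One concern is that the tags might determine the distribution. Free EGFP diffuses into nuclei, but it spreads through the cytoplasm too, so cleavage would not readily explain strong nuclear enrichment. The intact fusions, roughly 67 kDa for matrix and 110–115 kDa for BRD2, should enter slowly or negligibly by diffusion. DsRed can oligomerize and distort fine patterns, but is unlikely to create the nuclear localization of a chromatin-binding protein. Spectral bleed-through could also mimic overlap, although it would have to supply most of one channel's signal, which the single transfections would readily reveal.

The more important limit is that two independently imported proteins will overlap whether or not they bind. Recruitment would be suggested only if coexpression changed a pattern, for example by moving matrix from nucleoli into BRD2 foci, and no such change is described.

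The supported conclusion is that tagged matrix and BRD2 are both predominantly nuclear in DF-1 cells at 24 hours, with a minor cytoplasmic pool of matrix. If the single and double transfections look alike, neither grossly relocates the other. Their shared compartment makes an interaction spatially possible, but demonstrating association would require evidence such as co-immunoprecipitation, and direct binding would need purified proteins.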